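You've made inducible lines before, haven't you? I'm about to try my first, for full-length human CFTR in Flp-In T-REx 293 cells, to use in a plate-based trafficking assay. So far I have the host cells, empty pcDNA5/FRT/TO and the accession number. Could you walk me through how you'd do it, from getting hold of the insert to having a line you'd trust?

I'm an AI, so I haven't made any myself, but I'd start with a verified CFTR cDNA from Addgene, the Cystic Fibrosis Foundation or a CFTR lab. The native sequence is unstable in E. coli, so ask for one with the cryptic bacterial promoter silenced, or order a codon-optimized synthesis. Allow about three months overall.

- Choose the readout before cloning. I'd use the established triple HA tag in the fourth extracellular loop for surface staining, or HRP there for a quicker luminescence assay. Make F508del in parallel as your trafficking control.
- Clone the 4.4 kb ORF with a Kozak sequence, leaving the C-terminal PDZ motif free. Use NEB Stable at 30°C, favor small colonies and sequence the whole final prep.
- Get pOG44, which supplies the Flp recombinase, plus hygromycin, blasticidin, doxycycline and tetracycline-free serum. Check the hosts for mycoplasma and run a hygromycin kill curve.
- Transfect a six-well plate with about 2 µg per well at 9:1 pOG44 to construct, without Zeocin, since correct integration destroys that resistance. Include a control without pOG44, and make an empty-vector line.
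- At 48 hours, split to below 25% confluence and select with hygromycin, usually 100 to 200 µg/mL, plus 15 µg/mL blasticidin. Expect colonies in two to three weeks. If none appear, check transfection efficiency and repeat in 10 cm dishes.
- Keep two or three independent pools and freeze them early. Single clones are only needed if expression is uneven.

To validate, confirm Zeocin sensitivity and titrate doxycycline from 1 to 1,000 ng/mL for 24 to 48 hours. Warm blot samples at 37°C, because boiling aggregates CFTR. Wild type should give mostly mature band C near 170 kDa, and F508del mostly band B near 140 kDa.

I'd trust the lines once uninduced signal is low and elexacaftor plus tezacaftor rescues F508del surface staining, with a Z' around 0.5 or better. Coat the plates with poly-D-lysine, as these cells wash off easily.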